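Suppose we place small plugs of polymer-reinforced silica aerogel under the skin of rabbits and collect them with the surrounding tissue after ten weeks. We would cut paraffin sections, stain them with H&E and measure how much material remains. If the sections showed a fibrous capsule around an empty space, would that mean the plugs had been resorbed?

The implant is being measured only after its slide has passed through staining baths. To be seen, it must survive the animal, the cutting and the staining, so absence cannot identify which step removed it. In rat paraffin sections, polyurea-crosslinked silica aerogel adheres poorly to poly-L-lysine, silane and Superfrost slides and readily detaches, whereas egg albumin-coated glass holds it. Check that risk in your rabbits: stain alternating sections together on usual and albumin slides, looking before dewaxing and after coverslipping. Use whichever retains the material, and never score a gap alone as resorption.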